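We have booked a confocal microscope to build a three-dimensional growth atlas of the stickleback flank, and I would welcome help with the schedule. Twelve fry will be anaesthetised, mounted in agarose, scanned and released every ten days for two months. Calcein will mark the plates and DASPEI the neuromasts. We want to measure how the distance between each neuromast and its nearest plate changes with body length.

The standard way to build such an atlas is to restain the same animals before every scan, but in growing sticklebacks that makes DASPEI labelling unreliable. A confocal still depends on the dye to show each neuromast. Support for the effect is only anecdotal, and it varies between laboratories. Spacing sessions ten days apart is not a proven way around it.

Keep your twelve fry for plates, using only 0.2% calcein in zebrafish embryo medium for 10 minutes. Measure distances in other fry covering your size range. Give each the calcein bath, then 0.025% DASPEI in embryo medium for 15 minutes one to two days later, and scan it once. Confirm that both structures are distinct in each segment.

Meanwhile, put a pilot group through the entire restaining schedule. Compare its counts and brightness at each scan with stage-matched, previously unstained siblings, using identical anaesthesia, mounting and settings.

Why would repetition spoil the labelling? Nobody knows the cause.

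Build the atlas from single scans, and allow restaining only if both pilot groups label well and match throughout.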